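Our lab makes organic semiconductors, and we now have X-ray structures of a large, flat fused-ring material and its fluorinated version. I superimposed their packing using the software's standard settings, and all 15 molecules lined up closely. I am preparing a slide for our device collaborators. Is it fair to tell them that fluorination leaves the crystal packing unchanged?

That conclusion needs more support. With such flat molecules, all 15 could lie in a single double layer, hiding a change in how the layers stack. Repeat the comparison in Mercury with 30 molecules, allowing molecular differences, and see that the cluster enters the adjoining layers. Also compare the fused cores in XPac and view any 3-D construct, since that label can appear when only every second molecule matches. Put "unchanged" on your slide only if the construct omits nothing and all 30 superimpose. Otherwise, show which part is preserved.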